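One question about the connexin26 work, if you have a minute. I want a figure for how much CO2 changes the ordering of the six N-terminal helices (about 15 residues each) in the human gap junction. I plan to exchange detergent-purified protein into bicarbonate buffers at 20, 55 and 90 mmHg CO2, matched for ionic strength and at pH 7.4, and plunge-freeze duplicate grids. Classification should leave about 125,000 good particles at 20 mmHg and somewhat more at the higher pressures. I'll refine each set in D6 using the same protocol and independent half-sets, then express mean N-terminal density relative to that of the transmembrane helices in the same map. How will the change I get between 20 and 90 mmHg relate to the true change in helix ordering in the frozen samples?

Let's write down what the map measures. At each position we get an average over particles and, with D6, over all twelve subunits, six in each hemichannel. A helix that stays in place contributes full density, while a wandering one spreads its density out. Dividing by the transmembrane density removes the arbitrary scale of each map.

Could unequal particle numbers mimic ordering? Fewer particles add noise, but they do not systematically lower mean density in a fixed region. Even 30% more particles would reduce noise by only about 12%, and our smallest set already supplies 1.5 million subunit views. The remaining route is that automatic sharpening and filtering treat the maps differently. With similar datasets that should be small, and we can remove most of it by matching resolution and amplitude falloff and using the same masks.

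Could symmetry hide the change? If only some helices are ordered in each channel, we lose their arrangement, but their average contribution survives. Three ordered helices out of six give roughly half the signal above background. The large, symmetric body drives alignment, so these short helices should barely disturb it.

We should also ask whether classification selects for ordering. To distort the comparison, it would have to reject particles by N-terminal state, and do so differently between conditions. That is unlikely when we are sorting for overall particle quality without focusing on the pore.

So the change we measure between 20 and 90 mmHg should have the right direction and approximately reflect the true change in average ordering in the frozen samples, without a substantial bias from particle count or D6. We should report it as a change in relative N-terminal density, using the half-maps and duplicate grids to gauge uncertainty. It combines occupancy and mobility, so it is not an exact percentage of folded helices and says nothing about cooperativity.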